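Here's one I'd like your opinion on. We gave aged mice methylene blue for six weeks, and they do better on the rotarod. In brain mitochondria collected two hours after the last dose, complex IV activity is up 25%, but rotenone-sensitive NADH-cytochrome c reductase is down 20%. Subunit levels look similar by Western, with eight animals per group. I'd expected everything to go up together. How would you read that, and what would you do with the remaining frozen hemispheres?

My best bet is that the drop reflects methylene blue still in the preparation. It accumulates in brain and can carry electrons from NADH to cytochrome c around the rotenone block. A purely additive bypass would cancel in your subtraction, but one that competes with the normal route can run faster once rotenone is added, shrinking the rotenone-sensitive part without any inhibition.

The next possibility is a real change in complex I or III, or in the ubiquinone linking them. These needn't rise with complex IV, and activity can change without subunit levels changing. Differences in membrane disruption could also contribute, since NADH must reach the matrix side. Check the confidence intervals too, because 20% with eight per group may be marginal.

I'd work in this order:

1. Plot your existing total and rotenone-insensitive rates beside their difference, in the same units with confidence intervals. A higher insensitive rate with a steady or higher total suggests bypass. An unchanged background with a lower total favors real loss. If the background rises and the total falls, both may contribute.
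2. Spike control mitochondria with roughly 10 nM to 1 µM methylene blue and run both assays, including blanks without mitochondria. A clean blank doesn't exclude a bypass that needs mitochondrial enzymes. This also tests whether the complex IV rise could be direct.
3. Powder each hemisphere under liquid nitrogen and aliquot it. Use one portion to measure the drug by LC-MS, ideally also in leftover mitochondria, to see which spike is realistic.
4. Prepare membranes, freeze-thaw them identically, and compare before and after extra washing. Measure complex I with decylubiquinone, complex III with decylubiquinol, and complexes II+III and IV, blinded and normalized to citrate synthase. Keep total and insensitive rates separate here too. Recovery with washing supports carryover, though persistence doesn't exclude it, as the dye is sticky. Since a bypass can also hide real loss, cross-check with NADH-driven oxygen consumption in the washed membranes, with and without rotenone.
5. If the deficit holds but I and III are individually normal, use the remainder for coenzyme Q measurement and digitonin blue native gels for supercomplexes.

If it stays ambiguous, add single-dose and one-week washout groups to the next cohort to separate acute effects from adaptation. The rotarod result stands separately, but check it against body weight, since lighter mice often stay on longer.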